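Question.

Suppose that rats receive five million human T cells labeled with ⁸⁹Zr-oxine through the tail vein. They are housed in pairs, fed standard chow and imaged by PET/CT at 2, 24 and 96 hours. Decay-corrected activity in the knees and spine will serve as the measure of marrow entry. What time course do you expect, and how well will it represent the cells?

Model answer.

The experiment identifies cells by something they carried four days earlier. Whenever a marker can change hands, finding it shows where the marker went, and its original owner may be elsewhere. Natural killer cells, for example, acquire the T cell protein CD3 through contact in culture, and can then be mistaken for T cells.

Here the recipient is the skeleton, which takes up zirconium released by dying cells. In mice this adds little during the first four hours and builds over the following days. Rats probably behave similarly, so I expect a rising curve that increasingly overstates marrow entry. It could rise even if no T cell arrived.

Free-isotope and killed-cell controls can demonstrate this signal, but they leave it in the experimental animals. Deferoxamine largely removes it in mice by promoting excretion, and appears to spare the label in live cells. I would pilot the mouse regimen of 50 mg/kg intramuscularly, starting 30 minutes before injection and continuing three times daily to 96 hours. After confirming that these T cells retain label equally in drug and buffer, I would compare treated and untreated rats. If the suspicion is right, late skeletal activity should be lower with treatment.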